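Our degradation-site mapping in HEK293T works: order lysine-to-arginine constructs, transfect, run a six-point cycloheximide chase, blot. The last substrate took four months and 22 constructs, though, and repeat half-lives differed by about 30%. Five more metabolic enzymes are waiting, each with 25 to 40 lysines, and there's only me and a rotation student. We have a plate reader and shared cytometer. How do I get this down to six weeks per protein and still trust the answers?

I'd replace most chases with a flow reporter and screen single lysines alongside blocks. Express each GFP-tagged enzyme with mCherry from the same transcript, and use the median GFP/mCherry ratio as your stability readout. Normalizing within each cell removes much of the transfection noise.

Before starting the clock, check all five wild types for a ratio increase after six hours of 10 µM MG132, and order synthesized panels for responders: lysine-free, five or six block mutants, and the top few lysines singly and as one small set. Prioritize diGly sites listed in PhosphoSitePlus, then conserved, exposed lysines. Slow substrates may need overnight treatment at a lower dose.

Spend weeks one and two screening in 96-well plates, with three independent transfections read at 48 hours within a fixed mCherry gate. Use weeks three and four for single mutants within stabilizing blocks. Keep candidates from negative blocks too, especially blocks dimmer than wild type, since many substitutions in a folded domain may destabilize it and hide a stabilizing one. How often this happens is unknown, so test those candidates singly. If only the lysine-free version is stabilized, the sites are probably redundant, so add lysines back to it and confirm hits with small combinations in the wild-type background.

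In weeks five and six, confirm two or three finalists by chase and denaturing ubiquitin pulldown, using a small tag and wild type alongside. Check activity too, since mutations can disturb folding. Stagger proteins so synthesis overlaps screening, with your student running the plates.

If GFP alters turnover or cytometer time is scarce, use HiBiT chases, provided your reader measures luminescence. Both tags contain lysines, so try lysine-free HA if nothing stabilizes.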